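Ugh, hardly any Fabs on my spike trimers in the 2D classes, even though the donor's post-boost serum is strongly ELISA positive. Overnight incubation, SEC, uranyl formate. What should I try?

Try more Fab first. Only a small fraction of serum IgG is spike-specific, and a strong ELISA benefits from bivalent binding that Fabs lose. Use 0.5 to 1 mg of measured Fab per 10 to 15 µg of spike, in about 100 µL, and go higher if you're already there.

Before using more serum, run the Fab on a nonreducing gel and test it against your EM spike by BLI or ELISA with an anti-Fab secondary. You want a strong band near 50 kDa. If it's mostly 150 kDa or barely there, redo the digest with fresh cysteine and papain. If the Fab looks good but barely binds, check that your ELISA and EM spikes are the same variant and that the trimer is still prefusion. A known Fab makes a useful positive control.

If it binds but dissociates quickly, you're probably losing it during SEC. Make grids as soon as the peak elutes, or crosslink beforehand with about 0.05% glutaraldehyde for 10 minutes in PBS, then quench with Tris. Skipping SEC and staining immediately after dilution is a noisier fallback. If your spike is a newer variant than the donor first encountered, recalled Fabs may hold the older one better, so try that separately, with a pre-boost sample to show what was boosted.

It's also worth running 3D classification on your existing particles, because Fabs on mobile RBDs blur in 2D. Look through the rejected classes and later SEC fractions too, since some antibodies break trimers apart.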